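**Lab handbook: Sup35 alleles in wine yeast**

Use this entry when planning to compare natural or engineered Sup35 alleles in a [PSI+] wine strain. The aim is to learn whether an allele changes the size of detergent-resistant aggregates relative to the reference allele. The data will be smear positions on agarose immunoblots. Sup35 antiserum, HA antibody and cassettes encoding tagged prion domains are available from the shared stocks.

1. Compare alleles without tracers first, using Sup35 antiserum at matched protein levels. In laboratory strain 74-D694 with strong [PSI+], even one matching prion-domain tracer copy conceals the slight enlargement caused by deleting residues 98–111. Not every mutant is affected, and wine strains need their own check.
2. If a tag is necessary, use allele-matched, full-length Sup35, because that preserves the deletion's shift.
3. Run tagged and untagged pairs together, since the tracer adds a gene copy. Accept the tag only when it reproduces the untagged result.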